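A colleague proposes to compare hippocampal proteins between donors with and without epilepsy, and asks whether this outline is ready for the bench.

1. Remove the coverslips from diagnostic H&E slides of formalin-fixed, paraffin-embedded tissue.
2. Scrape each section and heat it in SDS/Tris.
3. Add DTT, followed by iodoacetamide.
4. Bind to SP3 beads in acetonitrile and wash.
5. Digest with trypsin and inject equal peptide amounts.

Swap steps 3 and 4. With H&E-stained brain, reducing and alkylating in the lysate costs up to 80% of the peptide, and identification counts at equal loads will not warn you.

Once the beads are washed, resuspend them in digestion buffer. Reasonable starting conditions are 10 mM DTT for 45 minutes at 50 °C, followed by 20 mM iodoacetamide for 45 minutes at 22 °C in the dark. Then add trypsin. Cleaning up first brings recovery back to about the unstained level, so go ahead with that change.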